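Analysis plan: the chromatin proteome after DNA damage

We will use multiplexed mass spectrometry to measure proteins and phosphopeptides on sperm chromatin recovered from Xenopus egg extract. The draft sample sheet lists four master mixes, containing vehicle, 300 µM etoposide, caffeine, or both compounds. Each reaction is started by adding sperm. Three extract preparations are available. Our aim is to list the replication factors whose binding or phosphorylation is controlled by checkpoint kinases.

**Primary contrast.** The sample sheet will be amended so that etoposide follows sperm by about 30 minutes. In a master mix, the drug would trap topoisomerase II on decondensing chromatin, restrict nuclear growth and reduce Cdc7 binding without any need for checkpoint signalling. A simple drug-to-vehicle ratio would count those changes as regulation, and histone normalisation would not remove them.

**Sample preparation.** Reactions will run at 23 °C. Microscopy will confirm nuclear formation before dosing, and the delay will be adjusted per extract because replication begins soon afterwards. Diagnostic arms will be dosed at 0 and 15 minutes. Every arm will have vehicle and 5 mM caffeine counterparts, with collection 40, 60 and 90 minutes after sperm addition.

**Quality checks.** We will measure nuclear size and quantify topoisomerase II, Cdc7, Mcm4 and PP1. Relative to immediate dosing, the primary arm should show restored size, less topoisomerase and more Cdc7. A separate assay must confirm checkpoint activation.

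**Phosphorylation.** Phosphopeptides will be normalised to their parent proteins. A companion Mcm4 blot will be divided into equal upper and lower halves and scored as 100 × upper signal / total signal. Little change is expected after delayed dosing, since ample Cdc7 outpaces recruited PP1.

**Classification.** Caffeine reversal will be evaluated for each feature individually. Cdc7 loss that persists in caffeine will be called checkpoint-independent. A reversible fall in Mcm4 phosphorylation confined to early dosing will be called checkpoint-dependent, with the qualification that it probably also requires reduced Cdc7. Reversal alone will never be taken to show that the checkpoint is sufficient.

**Limitations.** Support for this schedule is qualitative, and reports from other groups are mixed. The analyst should therefore inspect the diagnostic arms in each preparation before pooling. Impaired assembly and import will be described as the likely, unproven reason for low Cdc7.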